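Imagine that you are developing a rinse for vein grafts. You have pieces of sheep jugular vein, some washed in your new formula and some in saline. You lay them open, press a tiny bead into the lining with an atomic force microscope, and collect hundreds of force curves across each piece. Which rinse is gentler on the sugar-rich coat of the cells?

You begin with two fits. Near peak force, F = (16/9)E√R δ^(3/2) relates indentation δ and bead radius R to the deep modulus E, and locates contact at Z₀. With deflection d and piezo advance Z, the separation is h = Z₀ − Z + d + δ. Then F = 50k_BT R N^(3/2) L exp(−2πh/L), applied from 0.2L to 0.9L, supplies brush density N and length L.

What happens where the coat is gone? You still get a length! A naked cell often stiffens as you push, and the equations interpret that as a short brush on a hard cell. Average everything, and bald patches pass for thinning.

So plot log L against log E, and fit a mixture of two Gaussians from many starting guesses. The long, soft cloud represents coated sites. For each vein, tell me what fraction belongs there, and then give me the geometric mean length within that cloud only.

The evidence is modest and comes from mouse aorta. In sheep, check that two clouds really exist and that partial hyaluronidase digestion sends points into the short, stiff one.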